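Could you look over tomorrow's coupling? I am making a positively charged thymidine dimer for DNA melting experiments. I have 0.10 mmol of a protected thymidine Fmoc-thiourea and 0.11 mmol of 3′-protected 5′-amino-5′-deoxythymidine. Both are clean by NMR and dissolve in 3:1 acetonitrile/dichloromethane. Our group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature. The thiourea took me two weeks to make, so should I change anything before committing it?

Your plan is sound. The thing to check with this recipe is the kind of amine being coupled. Iodine and base turn the thiourea into a carbodiimide. When the intended partner is a secondary amine, such as a morpholino NH, TMP competes for that intermediate despite its bulk, and its adducts become the major side products. That case calls for a large excess of N-ethylmorpholine instead.

Your 5′-amino nucleoside is a primary amine, exactly the partner for which the TMP procedure works, so keep it.

1. Dry the starting materials and solvents, since water converts the carbodiimide into a urea.
2. Run the coupling with your group's usual amounts and order of addition.
3. Take LC-MS samples at about 15, 30 and 60 minutes, continuing until the thiourea is gone.
4. Confirm a neutral mass equal to thiourea plus amine minus 33.99 Da, because consumption alone does not prove coupling.
5. Evaporate, take up in ethyl acetate, wash with aqueous thiosulfate and purify the dimer.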